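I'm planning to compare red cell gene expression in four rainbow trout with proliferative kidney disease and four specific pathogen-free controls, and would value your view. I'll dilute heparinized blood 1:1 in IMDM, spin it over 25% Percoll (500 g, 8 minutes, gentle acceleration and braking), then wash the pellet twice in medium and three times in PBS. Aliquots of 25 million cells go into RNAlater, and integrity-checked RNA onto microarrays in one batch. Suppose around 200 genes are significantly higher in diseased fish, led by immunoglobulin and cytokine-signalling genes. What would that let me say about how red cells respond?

The interpretation depends on what reaches your pellet. A 25% Percoll cushion has a density of roughly 1.035 to 1.04 g/ml, whereas trout leukocytes are around 1.05 to 1.07, which is why they are usually held above about 51% Percoll. Your short spin may leave some slower cells behind, but many will pellet with the red cells, and washing will not remove them.

That carryover would not cancel against the controls. Proliferative kidney disease causes anaemia and marked B-cell expansion and activation, so 25 million cells from a diseased fish will probably include more leukocytes, each making more immunoglobulin RNA. Trout red cells are nucleated and transcribe genes, but contain relatively little RNA. As a rough illustration, 2% leukocytes with five to ten times the RNA per cell would supply 10 to 17% of the total. For immunoglobulin transcripts, far fewer antibody-secreting cells could supply the entire signal. RNA integrity checks and a single array batch would not reveal this.

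Anaemia may also bring out immature red cells, which are richer in RNA, so even genuine red cell differences could partly reflect cell age.

You could therefore say that the pelleted blood cells differ, but not that red cells induce these genes. The immunoglobulin signal most likely comes from accompanying B cells, and the cytokine-signalling genes remain unassigned. I would use about 51% Percoll, discard the interface and the top of the pellet, and ideally sort the red cells. Check each preparation by smear and by qPCR for markers such as CD79 and Pax5, then localize the leading transcripts by in situ hybridization. Surface IgM staining would not settle it, since red cells can carry bound plasma antibody.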